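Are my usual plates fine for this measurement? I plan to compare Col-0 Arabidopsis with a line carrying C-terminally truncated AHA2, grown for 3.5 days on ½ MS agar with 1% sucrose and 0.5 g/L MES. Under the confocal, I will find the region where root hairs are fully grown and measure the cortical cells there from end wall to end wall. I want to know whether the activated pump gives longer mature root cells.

Roots with truncated AHA2 export extra protons and acidify weakly buffered agar, and acidic agar shortens root hairs. That matters when hair length is the trait being scored. Young seedlings of these lines have shorter hairs than wild type on your recipe but longer ones on 10 mM MES, so a hair comparison needs both media.

In your plan, though, the hairs only tell you where to look. The numbers come from mature root cells, which show the expected increase in length on standard plates. A short hair marks the mature zone as well as a long one does, so you have no need for a second medium.

Grow the two genotypes side by side and image them at the same age. Choose cells well past the elongation zone, measure several in each root, and average them to give one value per seedling. Then compare genotypes with seedlings or plates as your replicates. Go ahead on your usual plates.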